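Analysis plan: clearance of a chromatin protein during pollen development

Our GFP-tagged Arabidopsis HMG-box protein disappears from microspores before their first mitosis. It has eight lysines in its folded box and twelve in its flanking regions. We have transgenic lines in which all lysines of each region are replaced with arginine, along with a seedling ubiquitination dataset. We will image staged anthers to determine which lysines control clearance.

The usual approach subdivides only regions whose mutants persist, but a block mutant can vanish on time even when one of its substitutions alone would stabilize the protein. How often this happens is unknown, so a negative box will remain a candidate. We will rank its lysines by seedling ubiquitination, mutate the leaders singly and as one small set, and score the fraction of stage-matched cells retaining GFP per line. We will also compare brightness with wild type before clearance. Dimness makes disappearance especially uninformative, although normal brightness cannot exclude a hidden site.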